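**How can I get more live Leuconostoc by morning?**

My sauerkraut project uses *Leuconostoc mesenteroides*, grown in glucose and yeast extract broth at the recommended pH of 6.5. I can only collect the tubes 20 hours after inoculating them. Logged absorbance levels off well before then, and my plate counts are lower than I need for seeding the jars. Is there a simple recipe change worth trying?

**Best answer:** Try starting well above the recommended pH. Your cells make acid and then sit in it, so extra base may leave more alive. In *Haemophilus influenzae*, starting at 9.0 instead of 7.5 can give about fourfold more overnight survivors, though your organism's limit may be lower.

Inoculate broths at pH 6.5, 7.5, 8.5 and 9.0 equally, and plate at 20 hours on three separate days. Keep whichever gives the most CFU/ml (colonies × dilution factor ÷ ml plated). Don't choose by absorbance, which includes dead cells.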